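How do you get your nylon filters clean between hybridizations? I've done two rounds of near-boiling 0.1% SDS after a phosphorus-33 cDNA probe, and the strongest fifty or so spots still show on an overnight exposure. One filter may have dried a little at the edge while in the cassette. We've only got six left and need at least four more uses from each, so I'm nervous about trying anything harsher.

I'd stop stripping and measure what's left, because the filters may already be usable. Expose them for your normal time and compare those fifty spots with their original intensities. A residual of 1 or 2% hardly matters if the same genes will be strong next time. If it's higher, subtract that scan from the next one, correcting for decay and exposure time, and flag spots where carryover exceeds about 10% of the new signal.

If too many fail that test, mild alkali is the usual next step for DNA spotted on nylon. Try 0.2 M NaOH with 0.1% SDS at 37 to 42 °C, twice for 15 minutes, then neutralize in 0.2 M Tris pH 7.5, 0.1× SSC and 0.1% SDS for 15 minutes. Check any manufacturer's instructions and try one filter first. Every strip costs some target DNA, so confirm that it still hybridizes well before treating the others.

Drying can fix probe almost permanently, but that would only explain residual signal along that one edge. If the edge stays hot, mask those spots or rest the filter. Phosphorus-33 has a half-life of 25 days, so you're down to a quarter after seven weeks with no damage. That's also your fallback if alkali fails, and rotating through all six buys some decay between uses.

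For future rounds, seal the filters damp in thin plastic for exposure and strip them straight after scanning. Run the samples you expect to be weakest first, and swap conditions between filters across replicates so that carryover and wear don't look like biology.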